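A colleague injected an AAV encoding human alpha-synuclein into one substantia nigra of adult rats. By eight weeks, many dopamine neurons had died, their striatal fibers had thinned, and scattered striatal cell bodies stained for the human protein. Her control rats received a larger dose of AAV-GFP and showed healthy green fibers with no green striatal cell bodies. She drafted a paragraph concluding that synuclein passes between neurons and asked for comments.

The conclusion should wait. Dying terminals may release vector, letting striatal neurons make synuclein themselves. Although supported only indirectly, this is a leading explanation here. Her GFP rats kept their axons, so their empty striata cannot favor protein transfer at any dose. She should co-inject the GFP vector with the damaging synuclein dose and compare it with GFP alone, matching capsid, promoter, timing and total particles. Green striatal neurons appearing only with degeneration would indicate nonspecific spread. Meanwhile, her paragraph should say that the data cannot separate protein transfer from vector transfer.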